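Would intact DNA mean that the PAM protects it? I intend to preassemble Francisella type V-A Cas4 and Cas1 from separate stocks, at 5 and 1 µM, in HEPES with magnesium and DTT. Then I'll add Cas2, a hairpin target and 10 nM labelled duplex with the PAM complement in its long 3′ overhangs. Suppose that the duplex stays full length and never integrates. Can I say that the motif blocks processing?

Best answer: You would be crediting the DNA with an effect that another protein could produce. Whenever a nuclease is assayed in company, a lack of cutting may reflect its companion, which might alter the enzyme or occupy its substrate. A partnership borrowed from a related system doesn't rule this out.

Your companion protein is Cas1. The PAM complement does stall Cas4's degradation, but your tube would show no trimming at all, and you would wrongly label a usable substrate as resistant.

Preassembly suits some type I systems. With these separately purified proteins, 1 µM Cas1 abolishes cleavage by 5 µM Cas4, by a mechanism that is still unsettled. To ask about the motif, compare duplexes with and without it using Cas4 alone, and run a time course to find shortened DNA that persists. For integration, start with 30 minutes of 5 µM Cas4 at 18 °C. Only afterwards add 1 µM Cas1, 5–10 µM Cas2 and the target, and give them 30 minutes at 30 °C.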